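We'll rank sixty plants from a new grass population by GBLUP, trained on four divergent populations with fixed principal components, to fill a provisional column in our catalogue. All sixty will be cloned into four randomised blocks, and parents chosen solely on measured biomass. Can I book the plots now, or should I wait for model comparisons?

You are carrying fixed ancestry adjustments into a population with no training records. That sometimes scrambles its internal ranking, probably because unshrunk slopes extrapolate poorly. Not everyone sees this, so people selecting on such predictions should default to an intercept and check other models by excluding entire populations, since random validation can miss it.

To cost you a parent, though, the ranking would have to determine who gets tested or chosen. Yours does neither. Even if it were completely reversed, the same sixty plants would enter the trial and the same measurements would pick the winners. Run the model as usual and book your 240 plots now.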